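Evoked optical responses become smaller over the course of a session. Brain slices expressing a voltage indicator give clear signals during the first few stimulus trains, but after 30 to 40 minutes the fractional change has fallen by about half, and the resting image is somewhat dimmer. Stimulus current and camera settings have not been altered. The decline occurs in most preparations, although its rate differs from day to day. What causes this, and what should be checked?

Photobleaching is the likeliest cause, given the dimmer resting image. Bleaching alone would leave the fractional change intact, but the indicator fades while background fluorescence persists, diluting the signal. A halved response with only modest dimming suggests an additional cause.

To separate the possibilities, record field potentials alongside the imaging, and image a second slice only at the start and at 40 minutes, with identical stimulation.

1. If field potentials hold and the rarely illuminated slice keeps its signal, bleaching is responsible. Illuminate only during sweeps, lower the intensity, and bin pixels to compensate.
2. If field potentials decline only with repeated illumination, suspect phototoxicity or heating, and reduce the light dose in the same way.
3. If they decline in both slices, check slice health and stimulation. Aim for 2 to 4 ml/min of well carbogenated ACSF at a steady 30 to 32 °C, with 30 to 60 seconds between trains. A shrinking fibre volley suggests electrode trouble or failing axons, while a stable one points to synaptic rundown.
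4. If refocusing restores the signal, the slice has drifted and needs better anchoring.

Subtract the camera offset before calculating fractional change, since leaving it in makes dimming look like rundown. If some decline remains, interleave conditions and normalize to a regularly repeated reference stimulus.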